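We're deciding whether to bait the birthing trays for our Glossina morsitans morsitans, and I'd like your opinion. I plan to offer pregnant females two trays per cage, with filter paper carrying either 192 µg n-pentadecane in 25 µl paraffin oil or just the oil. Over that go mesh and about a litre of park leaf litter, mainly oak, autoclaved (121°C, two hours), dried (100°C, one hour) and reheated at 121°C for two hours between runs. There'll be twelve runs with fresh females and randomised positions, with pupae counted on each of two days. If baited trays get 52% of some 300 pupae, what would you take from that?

A share of 52% means about 156 pupae against 144. Treating births as independent gives a rough 95% interval of 46% to 58%, somewhat wider if females within a cage influence one another. The question is whether anything in the setup could have hidden a useful preference.

One possibility is that the litter supplies its own pentadecane and scents both trays. To mask the bait, it would need to release an amount comparable to that from the added 192 µg, or enough to saturate the response. Leaf waxes consist mainly of much longer chains, roughly C25 to C33, with pentadecane a trace component at most. Weathering, autoclaving and drying should reduce that trace further, and reheating should likewise drive off much of any carryover between runs. Masking is therefore unlikely, and a bait that could not compete with this litter would be of little use in these trays anyway.

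Delivery is the other consideration. Paraffin oil slows evaporation and the overlying litter can adsorb vapour, so females encounter much less than the nominal dose. Pentadecane is still volatile enough to diffuse through loose leaves, and the oil should sustain release over two days. Weak exposure limits conclusions about other doses or formulations, but it is part of the performance of the bait actually being considered.

The reasonable reading is that this bait produces no detectable preference in leaf-litter trays, and that a large effect, such as two-thirds of births, is inconsistent with the counts. A preference of a few percentage points remains possible, and the result does not show that the flies cannot smell pentadecane or would ignore it in every setting. Nor does a choice test measure total pupal yield. On this evidence, baiting is not worth adopting, and plain leaf litter is the sensible choice.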